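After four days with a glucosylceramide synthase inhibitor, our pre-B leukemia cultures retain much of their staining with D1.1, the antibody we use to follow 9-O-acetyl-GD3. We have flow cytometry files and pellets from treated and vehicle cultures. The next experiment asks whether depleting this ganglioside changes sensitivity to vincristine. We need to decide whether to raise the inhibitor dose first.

A cell becomes fluorescent when antibody binds accessible sugars, whether a lipid or a protein carries them. Write the background-corrected signal as L + P for these two sources. If treatment leaves a fraction f of the lipid and does not alter the proteins, then:

Treated signal / vehicle signal = (fL + P) / (L + P).

Even complete depletion leaves P / (L + P). Raising the dose until staining vanishes could therefore mean chasing a signal outside the inhibited pathway.

The size of P is unknown, but there is good reason to allow for it. Antibodies against 9-O-acetyl-GD3, including D1.1, reveal many protein bands in pre-B leukemia extracts. One at roughly 100 kDa is attributed to sialylated nucleolin, and another lies around 75 kDa. The 9-O-acetyl sialic acid on proteins can withstand SDS-PAGE and blotting.

Measure f directly by extracting lipids from equal cell numbers without alkaline treatment and quantifying 9-O-acetyl-GD3 by mass spectrometry. Base the dose on the treated-to-vehicle ratio. Also blot both lysates with D1.1 to check for persisting protein signal, since the pattern may vary by line.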